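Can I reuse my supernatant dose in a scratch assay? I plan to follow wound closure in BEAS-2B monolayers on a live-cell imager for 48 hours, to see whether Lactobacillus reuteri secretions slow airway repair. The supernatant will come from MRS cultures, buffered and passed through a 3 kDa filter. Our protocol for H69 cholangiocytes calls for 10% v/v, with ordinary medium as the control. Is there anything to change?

Choose the dose afresh, using broth that has never held bacteria. In MTT assays, a day in roughly 3% MRS costs BEAS-2B half its signal, while H69 takes about ten times that amount. Longer exposure lowers tolerance. Most of the toxicity of buffered L. reuteri supernatant comes from the broth, and your filter will not remove it. A wound that stays open at 10% could simply be bordered by broth-damaged cells.

MTT figures will not fix the limit for imaging, so make twofold dilutions of pH-matched MRS from 40% to less than 0.1% and follow them for 48 hours in your assay medium. Include untreated monolayers and a parallel viability plate with cell-free blanks. Take the highest concentration that preserves about 90% of both closure and viability as your maximum.

Next, I would try supernatant and broth side by side, halving from 4% to 0.0625%, with no promise that a repair effect will show there. A broth control at 10% would leave the cells just as damaged, so score closure against matched broth only at or below your new maximum.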